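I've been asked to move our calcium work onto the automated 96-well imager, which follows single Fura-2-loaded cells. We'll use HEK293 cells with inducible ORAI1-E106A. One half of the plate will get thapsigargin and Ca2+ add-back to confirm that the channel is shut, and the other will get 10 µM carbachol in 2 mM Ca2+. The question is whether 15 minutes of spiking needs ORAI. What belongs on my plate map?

Add-back traces register only influx that measurably raises cytosolic Ca2+. Spiking probably needs less, which would explain why pore mutants flatten HEK293 add-backs yet only partly inhibit oscillations. Cell type matters too: E106Q largely stops oscillations in HSG salivary cells.

My carbachol half therefore needs induced and uninduced wells, each with and without 5 µM Gd3+. That zero-entry reference causes rundown, though it hasn't been ranked against other checks. Once every group fires initially, I'll call the block complete only if induced cells fade like Gd3+-treated uninduced cells and Gd3+ adds nothing.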